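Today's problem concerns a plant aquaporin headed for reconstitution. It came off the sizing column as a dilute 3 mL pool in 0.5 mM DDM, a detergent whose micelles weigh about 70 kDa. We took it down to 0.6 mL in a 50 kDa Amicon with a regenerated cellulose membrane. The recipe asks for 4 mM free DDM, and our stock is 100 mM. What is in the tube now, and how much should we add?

Use a retention factor matched to your device and starting concentration, and calculate final = initial × [1 + cf × (n − 1)]. Here n is the fold concentration, and cf runs from zero for free passage to one for complete retention.

For dilute DDM in our Amicon, take cf as roughly 0.6. Fivefold concentration then gives 1.7 mM, or about 1.0 µmol. Divide the shortfall by stock minus target: (4 × 0.6 − 1.0)/(100 − 4) mL, or about 15 µL.

Why not simply say that 70 exceeds 50, so everything stays? You would predict 2.5 mM and add too little. In a 50 kDa polyethersulfone Vivaspin you would be further off still, because the DDM would remain near 0.5 mM. Its 30 kDa version behaves much like our Amicon.

If a recipe specifies total detergent, also count the bound portion, usually below two grams per gram of protein.

These factors rest on limited evidence. Spin buffer identically, and assay feed, retentate and filtrate, perhaps by proton NMR. With abundant protein or lipid, measure the sample itself.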